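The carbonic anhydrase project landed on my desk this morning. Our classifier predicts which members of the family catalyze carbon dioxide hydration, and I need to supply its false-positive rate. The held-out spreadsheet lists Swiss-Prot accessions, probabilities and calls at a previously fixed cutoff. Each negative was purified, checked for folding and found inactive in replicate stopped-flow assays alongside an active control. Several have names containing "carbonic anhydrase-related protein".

What matters first is where my negative labels came from. Had they been assigned because EC numbers and catalytic-activity annotations were missing, I would suspect that some were working enzymes. I would then grade them using their other annotations and compare predictions across the grades before blaming the classifier.

These labels come from direct measurements of the reaction we predict, so I can skip that audit. The enzyme-like names do not change this. Proteins can retain a family's fold after losing its activity, and a name based on resemblance does not outweigh a controlled assay.

I'll keep the existing cutoff, count the inactive proteins called active, and divide by the total number of inactive proteins in the held-out set. I'll report both counts with a 95% Wilson interval, and record the assay conditions and detection limit. Any flagged negative goes down as a model error. I'll also say that the figure describes inactive members of this family, since those are the proteins we tested.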